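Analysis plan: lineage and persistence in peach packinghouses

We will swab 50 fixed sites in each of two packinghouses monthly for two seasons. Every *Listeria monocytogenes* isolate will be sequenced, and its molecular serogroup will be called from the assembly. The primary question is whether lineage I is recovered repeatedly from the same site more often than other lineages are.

The serogroup IIb marker, ORF2819, occurs in some lineage III strains, so equating IIb with lineage I misclassifies them. Will this problem from apple packinghouses extend to peaches? Our best guess is that it could affect a few clones, enough to matter if one keeps recurring.

We will therefore build a neighbor-joining tree from pairwise core-genome MLST allele differences, including references from all four lineages. Serogroups will be recorded separately. The persistence analysis will use each isolate's lineage on the tree, including wherever its serogroup disagrees.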